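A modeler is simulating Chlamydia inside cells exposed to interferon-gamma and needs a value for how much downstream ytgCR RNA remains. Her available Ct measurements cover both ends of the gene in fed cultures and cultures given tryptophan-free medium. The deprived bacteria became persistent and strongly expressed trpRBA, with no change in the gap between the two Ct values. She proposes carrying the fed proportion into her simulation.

Template abundance scales as 2^(−Ct), so downstream over upstream equals 2^(Ct5′ − Ct3′). This ratio probably falls only when charged tryptophanyl-tRNA becomes scarce enough to stall ribosomes, although that mechanism is inferred. Milder shortage already permits trpRBA induction and persistence, so neither validates her unchanged ratio.

She should therefore remeasure using titrated interferon-gamma and, separately, 120 µM indolmycin in tryptophan-free medium, alongside fed and vehicle controls. Only after ytgD:ytgA falls below control levels, demonstrating polarity itself, should she enter the interferon-gamma ratio into her model.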